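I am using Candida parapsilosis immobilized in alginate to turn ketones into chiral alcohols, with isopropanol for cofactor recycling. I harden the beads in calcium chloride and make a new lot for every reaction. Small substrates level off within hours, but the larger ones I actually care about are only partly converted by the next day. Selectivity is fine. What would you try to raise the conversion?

What stands out is that you make new beads for every reaction. Calcium's strength is that it preserves activity over many cycles, which you never use, and on slow substrates it may be costing you considerable conversion. Try zinc as the gelling ion.

Divide your next slurry between chilled baths of 2% w/v zinc chloride and 2% w/v calcium chloride, forming beads 1.5–2 mm across. Leave them for 12 hours and wash three times in 50 mM Tris at pH 7.5. Despite zinc's toxic reputation, the catalyst tolerates this. One possible reason is that its zinc-containing reductase handles both ketone reduction and NADH recycling, with little need for living cells.

Test a difficult substrate, since your fast ones will probably tie. Use 10 mM ketone, 4% v/v isopropanol and 0.3 g beads per mL of 25 mM Tris at pH 7.0, shaking at 30 °C. Take samples at 2, 4, 8 and 24 hours. Generality across strains is unknown, so duplicate the flasks and recheck enantiomeric excess before scaling up.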